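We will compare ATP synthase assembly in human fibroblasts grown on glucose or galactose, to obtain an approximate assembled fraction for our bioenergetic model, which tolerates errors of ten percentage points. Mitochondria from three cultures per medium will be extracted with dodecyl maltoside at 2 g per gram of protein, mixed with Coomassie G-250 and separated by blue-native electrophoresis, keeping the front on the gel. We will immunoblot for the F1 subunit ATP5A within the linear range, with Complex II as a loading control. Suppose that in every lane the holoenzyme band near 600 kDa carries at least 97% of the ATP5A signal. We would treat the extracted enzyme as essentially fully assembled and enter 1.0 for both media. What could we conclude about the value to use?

Fully assembled enzyme would place nearly all ATP5A near 600 kDa, as supposed. For an entry of 1.0 to be unacceptable, the same pattern would have to arise from an extract that was less than 90% assembled.

Detergent and Coomassie can dislodge F1, but this moves signal out of the holoenzyme band and so understates assembly. Dodecyl maltoside also separates dimers into monomers, which still count as assembled. Neither effect would create a falsely high value.

Unassembled ATP5A could instead be missed. However, retaining the front keeps free subunit and F1 subcomplexes on the gel, and linear detection excludes saturation. Transfer or antibody access could differ between species, but a true 10% pool would have to be detected nearly four times less efficiently to appear as 3%. Smaller species are generally expected to leave the gel more readily and expose their epitopes at least as well. Unequal loading cancels within each lane.

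A late intermediate lacking small membrane subunits could migrate close to the holoenzyme. To matter, it would have to make up more than about 7 to 10% of the total. Such complexes tend to be fragile in detergent, so a substantial backlog would be expected to come with F1-containing subcomplexes, which are scarce in all six cultures. This argues against a large hidden pool without proving that every subunit is present. Membrane modules lacking ATP5A are invisible, but they do not enter a fraction defined by F1 incorporation, and unextracted material lies outside the stated claim.

The result would therefore support essentially complete assembly of the extracted, ATP5A-containing enzyme, with the apparent shortfall of at most three points well inside the model's tolerance. The value to enter is 1.0 for both media.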